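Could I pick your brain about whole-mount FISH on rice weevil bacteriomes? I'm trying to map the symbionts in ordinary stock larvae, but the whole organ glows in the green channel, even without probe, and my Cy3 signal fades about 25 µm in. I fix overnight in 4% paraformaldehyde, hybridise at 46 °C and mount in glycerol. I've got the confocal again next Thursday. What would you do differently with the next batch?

I'd switch fixative, bleach and clear, since the glow is autofluorescence and the fading is probably light scattering.

- Fix dissected bacteriomes overnight in Carnoy's, then bleach in 6% hydrogen peroxide in ethanol for two to four days, so start now.
- Rehydrate, permeabilise in 0.3% Triton X-100 and hybridise overnight at 46 °C. Keep Cy3 or use Cy5, and include a no-probe control.
- Clear through graded thiodiethanol to 97%, mount with spacers, and use an oil objective with laser compensation for depth.

Check an old slide first. If autofluorescence fades along with Cy3, the problem is optical. If only Cy3 fades, improve probe penetration with proteinase K, around 10 µg/ml for ten minutes. Halve a few bacteriomes before hybridising so you can see the centre on Thursday regardless.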